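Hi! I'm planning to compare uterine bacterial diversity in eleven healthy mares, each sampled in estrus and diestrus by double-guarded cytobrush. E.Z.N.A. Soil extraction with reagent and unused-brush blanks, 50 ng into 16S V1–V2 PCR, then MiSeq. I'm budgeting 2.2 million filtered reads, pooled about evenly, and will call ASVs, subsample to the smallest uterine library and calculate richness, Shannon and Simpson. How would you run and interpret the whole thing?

I'd run it as planned and analyse it as eleven paired comparisons. Confirm cycle stage by ultrasound and progesterone, process each mare's two samples in the same batch, and sequence the blanks alongside them.

Uterine brushes carry few bacteria, so most of your 50 ng will be horse DNA, and your blanks will show how much of the bacterial signal is background. After calling ASVs, remove host sequences and likely contaminants, then subsample. Your budget gives roughly 100,000 reads per uterine library before that cleanup. Even if the smallest retains only a fifth, that should be ample for Shannon and Simpson, and rarefaction curves will show whether richness has levelled off.

For each index, plot the within-mare differences and report their average and confidence interval with a paired t-test or signed-rank test. I'd name Shannon as the primary outcome. A change in richness alone points to rare taxa, whereas a Simpson change points to altered dominance. Consistent shifts in samples distinct from the blanks support stage-associated diversity. A null result with eleven mares leaves modest differences possible.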